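A tumour cell in a patient's blood can wear CD45, the surface protein used to recognise white cells, probably after collecting it from their vesicles. An instrument told to discard everything CD45-positive therefore discards some of the very cells being sought.

In malaria parasites, a dye called QUMA-1 stains DNA as well as the folded RNA that it selects in human cells, so total brightness exaggerates the RNA. Both methods trust a boundary that holds less widely than supposed.

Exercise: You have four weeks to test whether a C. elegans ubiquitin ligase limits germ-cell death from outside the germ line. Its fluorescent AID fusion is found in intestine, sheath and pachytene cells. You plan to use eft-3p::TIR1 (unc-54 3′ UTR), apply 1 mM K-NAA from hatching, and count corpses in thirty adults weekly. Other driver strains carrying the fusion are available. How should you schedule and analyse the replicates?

Solution: The driver defines "soma" just as CD45 defines "white cell" and the dye defines "RNA". Germ cells could fall on the wrong side of that definition. Four consistent replicates might then make an internal safeguard look like protection by neighbours.

The eft-3p driver can strongly deplete tagged proteins in the germ line, most likely through weak TIR1 expression. The evidence is limited and labs report different outcomes, so spend week one checking it, together with germline-only sun-1p, intestinal ges-1p and sheath lim-7p.

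Using the planned dose and stage, average fluorescence in three regions of marked germ cells. Calculate the fraction remaining as (test − background)/(reference − background). Background animals have the driver and marker but no tagged target, and reference animals have the tag but no TIR1.

Count corpses for all drivers in each remaining week, treating weeks as replicates. Report outside control only where deaths increase with germline ligase preserved.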